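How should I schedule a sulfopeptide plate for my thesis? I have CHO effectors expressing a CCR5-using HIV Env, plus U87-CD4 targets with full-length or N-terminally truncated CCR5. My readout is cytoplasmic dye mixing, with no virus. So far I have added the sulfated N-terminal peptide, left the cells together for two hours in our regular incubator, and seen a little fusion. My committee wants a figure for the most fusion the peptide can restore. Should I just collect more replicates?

Change the schedule first, or you may precisely measure something severalfold too low. Your Env probably expires at 37°C before it has docked on the truncated receptor.

Combine the cells with 200 μM peptide already present, leave them two hours at about 27°C, then transfer them, peptide and all, to 37°C for another two. Don't save the peptide for the last half hour. Docking seems to be the hours-long step, and it apparently cannot begin until peptide is bound.

Tune that first temperature to the warmest that gives no fusion with peptide. Your full-length reference will need around 18°C, but truncated CCR5 docks badly when that cold. Wells given saturating gp41 inhibitor right before transfer should stay unmixed.

For each condition, divide fused cells by fused cells plus unfused targets touching effectors. Subtract the truncated line's no-peptide value from its peptide value, divide by the full-length value, and multiply by 100. Give receptor densities alongside.

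This hasn't been established across many Envs, so retain your old schedule and a late-addition condition for comparison. Once longer holds add nothing, present the number as best-case rescue.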